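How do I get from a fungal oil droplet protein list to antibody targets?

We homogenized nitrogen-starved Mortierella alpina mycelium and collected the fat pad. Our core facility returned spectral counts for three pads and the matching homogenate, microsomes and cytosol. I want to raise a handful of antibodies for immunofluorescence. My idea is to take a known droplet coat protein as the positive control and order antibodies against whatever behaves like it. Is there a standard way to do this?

Use your positive control to check that coat protein is plentiful in the pad, and stain to see that droplets survived. Don't match candidates to its enrichment. After rough homogenization, a real coat protein can have ratios around one against everything while the pad remains perfectly usable.

Instead, score each protein as spectra divided by length, over the sum of those values in its sample. Average the scores, keeping proteins present in all pads with a minimum of two peptides. A top 10% score earns consideration by itself. Pad-only detection, a ratio above ten against any control, lipid-related homology or more than fivefold transcript induction also gets a protein considered.

Now discard blatant contaminants and choose antigens mainly from the highest scores. Consistent enrichment can separate similar candidates, but include a couple of high scorers that lack it. Don't trade an abundant protein for a rare one with a starvation response or a predicted anchor.

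The approach comes from a narrow base in algae, so order a small batch first and compare the signals with neutral lipid staining.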